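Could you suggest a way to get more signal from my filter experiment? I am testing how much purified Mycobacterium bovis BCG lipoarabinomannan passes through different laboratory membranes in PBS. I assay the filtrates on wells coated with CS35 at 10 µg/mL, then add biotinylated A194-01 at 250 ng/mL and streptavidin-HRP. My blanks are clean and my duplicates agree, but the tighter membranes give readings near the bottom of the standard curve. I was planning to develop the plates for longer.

Your signal comes from antibodies reaching arabinan tips, many of which are probably masked by succinate or other esters. Longer development cannot expose them.

After filtration, mix samples and standards with equal volumes of 0.5 N NaOH. Start with two hours at 37 °C, then neutralize and desalt everything identically. Expect saturation at up to tenfold lower concentration. Keep your CS35 coating, since the treated antigen loses the fatty acids that stick it to polystyrene. Detection limits may improve less, so compare treated and native standards against the blank mean plus three standard deviations.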